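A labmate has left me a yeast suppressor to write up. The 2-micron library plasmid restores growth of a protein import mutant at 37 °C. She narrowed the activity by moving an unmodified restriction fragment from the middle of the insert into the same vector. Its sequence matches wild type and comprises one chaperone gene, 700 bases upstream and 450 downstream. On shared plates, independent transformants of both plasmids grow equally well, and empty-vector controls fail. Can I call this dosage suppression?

What matters is whether the rescuing plasmids encode the ordinary chaperone. I would doubt that if a library fragment broke off inside the coding region and picked up a tail from the vector. I would also hesitate if the only confirmation came from a tagged copy, since a tag can disturb a protein's end in much the same way.

Here the gene has hundreds of bases of its own DNA on either side, in both plasmids. Translation begins at the native start and finishes at the native stop, well short of any vector sequence. The fragment was moved unchanged, so nothing has been appended to the protein. Her subclone already is the full-length, untagged wild-type gene, and it matches the library plasmid under identical conditions.

I'll go ahead with the usual reading and report the chaperone gene as a dosage suppressor of the growth defect. The figure will show empty vector, library plasmid and subclone, and the methods will give the fragment boundaries, medium and temperature. This claim needs no further constructs.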